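Anyone blotting for a kinase would assume that an inhibitor leaves its amount alone. Yet I read that CHIR99021 can lower its target, GSK3β, for unknown reasons. The phosphorylated-to-total ratio can then climb with no extra phosphorylated protein. What I take from this is that a treatment can move a ratio through the half nobody is watching.

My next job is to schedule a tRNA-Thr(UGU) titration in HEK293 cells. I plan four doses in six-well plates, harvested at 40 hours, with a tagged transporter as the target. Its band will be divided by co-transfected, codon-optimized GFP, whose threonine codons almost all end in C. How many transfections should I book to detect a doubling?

My GFP corresponds to total kinase: it is presumed constant while exposed to the treatment. The direction differs, though, because GFP rises under these conditions. If both proteins doubled, my ratio would stay at one, and more replicates would only make me surer of a false negative.

This scarce tRNA can increase a reporter that barely uses its matching codon, possibly through wobble reading, so the codon table gives me no assurance. I will book a pilot of three independent transfections, including a GFP titration without transporter. Each band gets divided by total protein, then by its own zero-dose value, with GFP recorded as another response. Because that leaves delivery uncorrected, I will set the final replicate number from the scatter in transporter per total protein between transfections.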